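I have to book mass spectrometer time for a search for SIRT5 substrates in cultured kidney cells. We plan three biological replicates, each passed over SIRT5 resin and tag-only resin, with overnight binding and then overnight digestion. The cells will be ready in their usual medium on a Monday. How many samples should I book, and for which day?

Before counting tubes, I notice that we're collecting an enzyme's targets from a place where it is active. Targets already turned over often bind weakly, so such a search can miss those processed fastest.

Endogenous SIRT5 may leave its best substrates deacylated, abundant in lysate yet absent from my hit list. I'm extrapolating from limited evidence on another sirtuin, so the schedule must include a test.

That means inhibiting deacylation in live cells, with a vehicle arm beside them. I'll pilot 10 mM nicotinamide for 24 hours the week before, checking viability and whether succinylation rises. If that exposure suits, I'll treat on Monday, lyse and bind on Tuesday, wash and digest on Wednesday, and submit on Thursday. Two treatments, two resins and three replicates make twelve eluates. I'll book eighteen samples, so that each treated or untreated pull-down can be corrected against its own input.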